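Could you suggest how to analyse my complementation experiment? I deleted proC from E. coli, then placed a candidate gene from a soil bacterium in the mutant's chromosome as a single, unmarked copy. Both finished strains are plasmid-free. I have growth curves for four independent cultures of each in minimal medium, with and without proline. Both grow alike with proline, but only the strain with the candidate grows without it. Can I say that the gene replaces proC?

Curves like these arise when an added gene supplies a missing biosynthetic step. Rescue can be mimicked when the reference strain carries an empty vector that harms it, for example by promoting prophage lysis, and cloning relieves that harm. Your strains carry no plasmid, so that cannot explain the difference.

Go ahead with the direct comparison. Report growth rate and final density in both media, with the variation among independent cultures. Growth restored specifically without proline supports your conclusion that the candidate complements the proC deletion.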